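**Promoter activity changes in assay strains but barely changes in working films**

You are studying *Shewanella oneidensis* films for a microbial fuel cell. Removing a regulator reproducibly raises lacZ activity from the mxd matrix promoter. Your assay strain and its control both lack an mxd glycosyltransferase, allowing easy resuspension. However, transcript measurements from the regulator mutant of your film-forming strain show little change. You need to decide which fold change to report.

**Possible cause:** The glycosyltransferase deletion may interact with the regulator mutation, creating an effect even though the control shares the deletion. This is unconfirmed for *Shewanella*, so test it directly.

**Remedy:** Place the same single-copy reporter in matrix-intact wild type and mutant. Grow both pairs under the working films' conditions, disperse them completely, and check biomass by total protein if clumps remain. Report the intact pair's ratio with its confidence interval and absolute difference. Use the deficient pair only to assess interaction, through a two-way ANOVA on log activity across all four strains.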